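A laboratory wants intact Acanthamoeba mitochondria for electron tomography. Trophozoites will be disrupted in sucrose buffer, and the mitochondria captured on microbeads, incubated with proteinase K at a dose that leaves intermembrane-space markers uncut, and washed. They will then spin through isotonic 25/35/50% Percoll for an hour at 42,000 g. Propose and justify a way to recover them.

Model answer: Overdigestion is the natural fear, but survival of the intermembrane-space markers indicates that the outer membrane stays sealed.

Even harmless proteolysis, however, can break up associations just before a density separation. A dense object coupled to a light one bands between their two densities, and descends when uncoupled. Here the mitochondria are probably coupled to membrane remnants from other organelles. Recovering them from their ordinary position, 25%/35%, would sacrifice the main population. Possible bead loss is no guide, since beads do not alter the interface reached.

The laboratory should aim for 35%/50%, where digested but intact Acanthamoeba mitochondria gather. It should run an untreated portion alongside, pierce the treated tube at the lower interface to avoid the lighter material, and withdraw about 2 mL. This is diluted with 12 mL of isotonic buffer and pelleted at 15,000 g for 10 minutes. The upper interface is retained until markers and micrographs confirm the choice.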